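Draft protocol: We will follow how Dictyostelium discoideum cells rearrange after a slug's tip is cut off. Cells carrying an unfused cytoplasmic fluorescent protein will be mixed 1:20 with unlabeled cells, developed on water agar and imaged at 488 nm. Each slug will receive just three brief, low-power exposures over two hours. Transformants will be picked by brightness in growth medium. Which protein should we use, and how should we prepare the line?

Comments: Bleaching is the usual concern in a time course, but three gentle exposures should cost little signal. More important is that the label is selected in one stage of life and used in another. Differentiating cells change which proteins they keep, so early brightness is no promise of later brightness.

Here selection happens during growth and measurement in slugs. If most labeled cells went dark in between, the few survivors would pass for your intended sparse labeling, and you would describe regeneration from a possibly unrepresentative minority.

Unfused mNeonGreen can fail in just this way. With its C-terminus free, it works in growing cells but can lose most of its fluorescence in slugs, probably through degradation. Results differ among laboratories, so test the label in your own strain.

1. Use Achilles, a yellow protein that stays bright in slugs, with your 488 nm line and a GFP emission filter.
2. Consider the coaA promoter for more even expression than act15. It will not rescue mNeonGreen.
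3. At fixed settings, measure background-subtracted intensity in growing cells and in the front and rear of about ten undiluted slugs.
4. Make the 1:20 mixture only after seeing fluorescence throughout those slugs.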